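A transporter stripped of its calcium-binding domain can still spring to life when calcium is added. In negatively charged vesicles with little salt, the membrane probably needs divalent ions, and magnesium serves equally well. Testing calcium against none therefore suggests regulation where there is none.

Likewise, certain fluorescent protease probes give a strong gel band from serum-grown cells even when built without their reactive group. The band is albumin, which retains the probe for unexplained reasons and inflates the apparent enzyme activity.

In both cases, a generic property passes for a specific one until somebody tries a substitute that lacks only the specific property.

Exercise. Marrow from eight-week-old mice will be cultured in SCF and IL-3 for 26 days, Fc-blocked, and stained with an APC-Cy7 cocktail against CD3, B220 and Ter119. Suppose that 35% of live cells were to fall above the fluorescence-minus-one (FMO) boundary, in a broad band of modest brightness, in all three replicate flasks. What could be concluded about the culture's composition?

Solution. The FMO resembles the buffer without calcium, since it lacks both the antibodies' specificity and their general capacity to stick. The albumin's counterpart is the mast cell, which typically dominates by day 26 and binds antibodies nonspecifically, apparently through its granules. A culture of 70% mast cells, with half crossing the boundary, would give this result without any lymphoid or erythroid cells. We could conclude only that 35% take up the stain.

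To learn more, repeat the complete panel with each lineage antibody replaced by a control of matching isotype, fluorochrome and concentration. Fc block may not suffice, so also pretreat the tubes with titrated heparin to suppress the binding. Keep one isotype tube without heparin: its dim events should be mainly positive for the mast cell marker FcεRIα, and more numerous. Call cells lineage-positive only above the dim population in the heparin-treated isotype tube.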